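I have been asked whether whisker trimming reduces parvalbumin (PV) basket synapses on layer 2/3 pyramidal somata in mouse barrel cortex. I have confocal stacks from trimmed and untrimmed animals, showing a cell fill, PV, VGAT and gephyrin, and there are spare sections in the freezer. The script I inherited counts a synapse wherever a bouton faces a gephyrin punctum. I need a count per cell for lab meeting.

These contacts are somatic, where roughly a fifth to a third of real inhibitory synapses lack detectable gephyrin. The script would favour large boutons and could mistake gephyrin loss for synapse loss. Counting every touch would admit bystanders instead. I will stain the spares with GABA-A receptor α1 added, select PV/VGAT boutons with gephyrin hidden, and accept those with α1 between bouton and soma. Then I will score gephyrin separately. Labs' findings differ, so I should set distance limits against shifted channels and check some negative contacts by electron microscopy.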